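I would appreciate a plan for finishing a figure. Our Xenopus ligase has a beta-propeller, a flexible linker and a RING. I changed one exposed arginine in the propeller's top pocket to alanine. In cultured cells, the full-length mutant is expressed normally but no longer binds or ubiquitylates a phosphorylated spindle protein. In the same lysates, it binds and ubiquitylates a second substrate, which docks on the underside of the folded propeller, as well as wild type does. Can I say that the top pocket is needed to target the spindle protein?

The second substrate is the informative detail. To modify it, your mutant must fold the same propeller, hold a protein on it and bring a working RING to bear. It does all of that normally, so your reading is sound and you can proceed with the point mutant.

Substitutions become misleading when the altered domain misfolds or gets in the way of an enzyme that could have worked without it. That is a particular worry when conserved structural residues are changed and every activity disappears. The first move then is to delete the domain cleanly while keeping its linker. Here the domain is demonstrably functional, and your question concerns one pocket. Removing the propeller would destroy both docking surfaces and tell you less about that pocket.

Finish the figure in the usual way.

1. Transfect wild type, the arginine mutant, an inactive RING mutant and empty vector. Show input blots with comparable amounts of ligase and of each substrate.

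2. Measure binding by immunoprecipitating the ligase and probing for both substrates. Include phosphatase inhibitors so that the spindle protein keeps its phosphates during handling.

3. Measure modification separately by pulling down tagged ubiquitin under denaturing conditions and probing for each substrate. Judge the signals against the vector and inactive RING lanes, which reveal the contribution of endogenous ligases.

4. Repeat with independent transfections and use unsaturated exposures. Display the two substrates next to each other so that readers can see the selectivity of the defect.

5. If you also want to claim that the pocket recognizes phosphate, test that directly, for example by comparing binding to phosphorylated and unphosphorylated forms of the docking peptide.

You can then write that an intact top pocket is required for binding and ubiquitylation of the spindle protein under these expression conditions. That statement needs no deletion construct.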